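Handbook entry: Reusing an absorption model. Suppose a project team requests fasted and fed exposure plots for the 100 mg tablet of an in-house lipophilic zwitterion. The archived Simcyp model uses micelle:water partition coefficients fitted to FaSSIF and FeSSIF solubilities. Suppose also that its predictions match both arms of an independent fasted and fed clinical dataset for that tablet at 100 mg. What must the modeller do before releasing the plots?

Coefficients like these come from equilibrating excess drug in fasted and fed media made with taurocholate and phosphatidylcholine. One neutral and one ionized coefficient are fitted to the two solubilities together, and the simulator uses them in both states.

That route misleads for the zwitterion GSK3640254. The standard recipes contain no oleic acid, which lowers its fasted solubility by about half. Coefficients from them put its fasted exposure too high and its food effect too low, while fed predictions look sound. Fitting to media with oleic acid and cholesterol improves that drug's fasted prediction, though the benefit is not established for other zwitterions.

In the present case, the fasted prediction has itself been verified against independent clinical data. The error would have appeared in exactly that comparison, so routine reuse applies.

1. Record the clinical dataset and note that it played no part in fitting. Its independence is what makes the agreement a test of the model.
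2. Confirm that the request concerns the same tablet at 100 mg. The verification covers that dose and formulation, and solubility may limit absorption differently for others.
3. Load the archived version with its coefficients unchanged. There is no fasted error for new media to correct, and a refitted model would need verifying again.
4. Simulate both states with the verified meal and dosing settings, so that the plots represent the conditions that were checked.
5. Overlay the clinical observations on each plot separately. Readers need to see the fasted agreement, because a fed match alone would not validate the coefficients.
6. State the media, dose and formulation in the report, so that the next user knows what the model supports.

Keep the standard-media model for this request and release the plots.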